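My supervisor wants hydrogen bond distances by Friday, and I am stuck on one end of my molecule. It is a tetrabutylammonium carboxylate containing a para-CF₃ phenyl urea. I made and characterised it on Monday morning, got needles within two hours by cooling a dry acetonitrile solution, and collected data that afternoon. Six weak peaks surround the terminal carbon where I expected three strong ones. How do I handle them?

Those six peaks are what two rotational positions of CF₃ normally look like. I would question the formula if this salt had sat for weeks in aqueous alcohol, since the group can then end up as a carboxylic acid. Fresh material crystallised in two hours from dry solvent has had neither the water nor the time, so use the conventional treatment.

Going around the circle, assign alternate peaks to two trios of fluorines. Make the trios mutually exclusive disorder components and refine their populations with the total fixed at unity. Add similarity restraints for the carbon–fluorine bonds, which should settle around 1.33 Å, and for the edges of each fluorine triangle. When that is stable, allow anisotropic motion under mild displacement restraints, leaving a weak component isotropic if necessary.

Check that no substantial peaks or holes remain there. Next, find the urea hydrogens in the improved map and refine them with N–H distance restraints. You can then tabulate the N···O distances and angles with their uncertainties, adding a sentence about the disorder.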